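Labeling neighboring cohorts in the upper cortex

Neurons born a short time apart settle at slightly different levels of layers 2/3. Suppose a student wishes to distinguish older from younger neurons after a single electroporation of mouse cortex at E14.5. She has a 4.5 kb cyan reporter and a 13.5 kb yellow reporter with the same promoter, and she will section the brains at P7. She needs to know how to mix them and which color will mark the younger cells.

The large yellow plasmid will favor the younger, superficial neurons, most of which will also be cyan. Cyan alone will mark an older, deeper fringe. Reasoning that the large plasmid dilutes out first gives the wrong assignment. What seems to matter is electrophoretic mobility. Small DNA travels far enough to enter cells already leaving the ventricle, whereas large DNA mainly enters progenitors lining it, whose later offspring finish nearest the pia.

Verify on an uncut gel that both stocks are mostly supercoiled, and keep them cold. Mix 0.9 µg/µL cyan with 2.7 µg/µL yellow, which equalizes molarity below the ceiling of about 4 µg/µL and preserves the mobility difference. In each brain, subtract the mean pial distance of double-labeled somata from that of cyan-only somata, and treat each animal as one replicate. Expect roughly 30–40 µm, with extensive overlap.

That figure rests on limited evidence, so pilot each new pair. A size-matched pair should show no offset, and after a fluorophore swap the deep fringe should still follow the smaller plasmid.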